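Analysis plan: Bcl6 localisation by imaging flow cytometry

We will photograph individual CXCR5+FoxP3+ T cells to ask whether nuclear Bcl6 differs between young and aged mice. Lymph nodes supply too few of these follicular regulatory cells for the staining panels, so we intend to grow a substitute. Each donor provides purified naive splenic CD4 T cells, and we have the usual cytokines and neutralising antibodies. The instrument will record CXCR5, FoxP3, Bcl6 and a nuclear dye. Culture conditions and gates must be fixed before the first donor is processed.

Both markers will be induced in one culture, with TGF-β present from activation and IL-2 neither added nor neutralised. TGF-β induces CXCR5 as well as FoxP3, and the cells secrete enough IL-2 to support FoxP3 while still permitting CXCR5.

We will not make Tregs first and then apply follicular conditions. Added IL-2 suppresses CXCR5, while anti-IL-2 or IL-6 plus IL-21 erodes culture-induced FoxP3. That route would leave us photographing mostly FoxP3-negative cells. Tolerance of IL-6 and IL-21 is a property of Tregs isolated from immunised mice and cannot be assumed here.

1. Coat flat-bottom 96-well plates with anti-CD3 and anti-CD28, each at 2 µg/mL.
2. Seed 4×10⁴ naive cells per well in 200 µL complete RPMI. Obtain larger numbers from extra wells, since density probably changes IL-2 levels.
3. At seeding, add TGF-β at 5 ng/mL and anti-IFN-γ and anti-IL-4 at 10 µg/mL each. Titrate these starting doses in a pilot.
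4. Anchor the pilot gates with three controls: no TGF-β, added IL-2, and IL-6 plus IL-21.
5. Harvest on day 3.5 without replating. Earlier images would mostly show FoxP3 alone, because it appears first.
6. Stain surface CXCR5, then fix and stain intracellular FoxP3 and Bcl6. Measure Bcl6 overlap with the nuclear dye in focused, single, double-positive cells, treating each mouse as one replicate.

We anticipate roughly 40% or more double-positives. Excess FoxP3-only cells will prompt a check for late TGF-β or too much IL-2, whereas excess CXCR5-only cells will suggest too little IL-2.

Parallel wells will be checked for high Bcl6 and PD-1, low CD25, GITR and c-Maf expression, and suppression of Tfh-driven IgG1 switching. The expected yield rests on one laboratory's mouse cultures, so the pilot will cover both ages. Any localisation difference will need confirmation in freshly isolated cells.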